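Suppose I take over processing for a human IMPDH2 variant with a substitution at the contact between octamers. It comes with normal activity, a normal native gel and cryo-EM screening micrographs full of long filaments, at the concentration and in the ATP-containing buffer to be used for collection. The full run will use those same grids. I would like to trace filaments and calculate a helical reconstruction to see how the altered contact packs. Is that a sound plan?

An interface substitution would worry me if the assays and gel were my only grounds for expecting filaments. Cystathionine beta-synthase P422L can look normal by those measures and still give just dimers and a few tetramers on ligand-free grids. With biochemistry alone, I would want matched images of variant and wild type before choosing a picker.

Here, though, I would already have the direct evidence. The filaments are in the variant's own micrographs, with the right ligand, on the grids destined for collection. A substitution at a contact does not necessarily abolish assembly, and another screen would not change my choice.

I'll measure the filament width, tune the tracer on the screening images and check that its picks follow the axes. Then I'll extract overlapping segments, clean them by 2D classification and build an initial map. The wild-type twist and rise can serve as starting estimates, which I'll refine in case the substitution shifts the packing. I'm going ahead with filament tracing and helical reconstruction.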